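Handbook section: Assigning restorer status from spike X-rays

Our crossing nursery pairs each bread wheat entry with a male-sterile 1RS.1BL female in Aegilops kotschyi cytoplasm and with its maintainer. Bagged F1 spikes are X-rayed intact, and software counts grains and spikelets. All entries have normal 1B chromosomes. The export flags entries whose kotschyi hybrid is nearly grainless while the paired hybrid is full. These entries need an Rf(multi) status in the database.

Every flagged scan comes from an F1 that still carries the entry's 1BS. Such plants can be almost sterile even with a functional Rf(multi), however accurately the grains are counted. The full paired hybrid shows that the cytoplasm is involved, but does not place the fault on 1BS.

1. Enter the status as "pending". The allele should be judged in the next generation, and waiting for it matters more than any scanner setting.
2. Pollinate the flagged F1 with the 1RS.1BL maintainer. Using the F1 as mother retains kotschyi cytoplasm, and the entry remains the only source of intact 1BS.
3. Do not use selfed grain instead. Pollen without the restorer competes badly in this cytoplasm, so an F2 may contain hardly any steriles where a quarter would be predicted.
4. Use markers or banding to retain 1B + 1RS.1BL seedlings. Eggs transmit both chromosomes normally, so sow about twice the number you need. Retained plants have one dose of 1BS, just as the F1 did.
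5. Plant them beside a known single-dose restorer, the sterile female and wheat-cytoplasm controls. These provide the benchmark, reveal stray pollen and expose poor growing conditions, respectively.
6. Bag spikes before flowering, scan them at maturity, and divide grains by spikelets for each plant. Individual records keep variation visible.
7. Enter "functional" if the plants approach the single-dose benchmark, which is the likeliest result. Expect around two grains per spikelet, since one copy gives about two thirds of full set.
8. Enter "nonrestoring" only if sterility lasts through further backcrosses and with a second tester. A chromosome can restore in one background and fail in another, so any planned hybrid also needs its own test.

The F1 failure is unexplained, and the evidence for recovery is limited to a few accessions with little replication. Let each entry's own backcross scans decide its status.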